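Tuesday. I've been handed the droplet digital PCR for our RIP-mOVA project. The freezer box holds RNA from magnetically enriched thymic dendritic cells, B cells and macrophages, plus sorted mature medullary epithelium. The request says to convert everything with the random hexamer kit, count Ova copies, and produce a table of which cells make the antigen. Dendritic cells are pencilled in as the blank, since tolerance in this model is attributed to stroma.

That blank won't do. Tolerance experiments don't locate RNA, and ordinary qPCR finds Ova in several RIP-mOVA antigen-presenting subsets, dendritic cells among them. RIP-OVAhi signal stays in mature medullary epithelium, so the shared promoter guarantees nothing. I need matching nontransgenic fractions.

Will droplets help? If the extra signal is antisense, hexamers will copy it and I'll count it as message. So I mustn't convert everything.

I'll split each RNA three ways: reverse primer for sense, forward primer for antisense, and enzyme without primer for self-priming. High background means switching to tagged primers. After subtracting background, I'll tabulate sense copies, S, and the fraction S/(S+A), where A is antisense copies.

Bead fractions can carry epithelium, so I'll also scale Ova and Epcam to the epithelial sample. A large Ova excess would argue against carryover.

Antisense is only a candidate explanation, and these dendritic cells could really express Ova. I'll validate the priming on RNA of known orientation and request sense-specific in situ hybridization with cell markers before naming any producers.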